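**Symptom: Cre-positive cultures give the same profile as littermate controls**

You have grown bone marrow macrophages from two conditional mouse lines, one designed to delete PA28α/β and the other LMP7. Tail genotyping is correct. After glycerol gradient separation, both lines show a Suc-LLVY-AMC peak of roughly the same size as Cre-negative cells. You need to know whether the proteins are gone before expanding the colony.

**Likely explanation:** Deletion may have succeeded. Macrophages can retain nearly all their peak activity without PA28, and cores lacking LMP7 incorporate active β5 instead.

**First action:** Run unfractionated lysate from every culture on western blots for PA28β and LMP7. A missing band with sound loading and a good positive control shows loss, however healthy the peak appears. PA28β alone may not expose selective PA28α loss.

**Assay check:** Results differ among laboratories, with LMP7 removal linked to less, similar or more cleavage, and the PA28 observation rests on little evidence. Check both with established knockouts alongside wild type.

Freeze and thaw cells in low-salt buffer with 2 mM ATP, about 1 mM MgCl2 and 10% glycerol. Spin equal protein through 20–40% glycerol containing ATP and magnesium at 280,000 g for 20 hours. Incubate fractions with about 100 μM substrate for 30 minutes at 37°C, then divide summed peaks by the wild-type value. If knockout and wild-type replicates overlap, activity cannot score deletion in your hands.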